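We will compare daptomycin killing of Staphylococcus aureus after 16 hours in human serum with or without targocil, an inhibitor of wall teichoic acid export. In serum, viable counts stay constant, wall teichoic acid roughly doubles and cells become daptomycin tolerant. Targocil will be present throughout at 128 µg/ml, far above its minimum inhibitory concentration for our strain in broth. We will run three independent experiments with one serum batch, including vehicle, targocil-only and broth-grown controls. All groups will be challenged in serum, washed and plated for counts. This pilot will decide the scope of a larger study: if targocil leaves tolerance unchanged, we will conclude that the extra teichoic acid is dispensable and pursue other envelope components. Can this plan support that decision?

The decision rests on a negative result, so the question is whether tolerance could remain unchanged even if the extra teichoic acid matters. Several possible weaknesses are already covered. Challenging every group in serum gives them comparable daptomycin binding and calcium, washing limits drug carryover, and the targocil-only arm will reveal killing by the inhibitor itself. A single serum batch limits generality, but that is acceptable for a pilot.

The inference also requires that targocil actually prevents the doubling. The evidence offered is its inhibitory concentration in broth, which describes growing cells in a medium with little binding protein. Targocil is hydrophobic, and serum contains roughly 40 mg/ml albumin. If binding were 99 percent, for example, 128 µg/ml would leave only about 1 µg/ml free, and limited solubility could further erode the margin. The real free fraction may be ample, but it is unknown here, as is the drug's ability to block export for 16 hours in non-growing cells with a changing envelope.

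Would any control expose such a failure? Ordinarily, growth arrest would show that the inhibitor was working, but counts in serum are constant anyway. The targocil-only arm could therefore look identical whether export was fully blocked or untouched. The broth-grown controls establish daptomycin susceptibility, but cannot show what targocil did during the serum incubation. Thus an ineffective inhibitor and a dispensable polymer predict the same counts, and three consistent experiments would not separate them. That ambiguity could remove the true mechanism from the larger study.

As written, the plan cannot support the decision. I would run it with one addition, measuring wall-bound teichoic acid per cell at the start and after 16 hours in serum with vehicle or targocil. The measurement should use purified walls, because blocked precursors can remain inside the cell. Move on to other envelope components only if targocil holds teichoic acid near its starting level and tolerance persists. If it still accumulates, unchanged tolerance leaves its role untested.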